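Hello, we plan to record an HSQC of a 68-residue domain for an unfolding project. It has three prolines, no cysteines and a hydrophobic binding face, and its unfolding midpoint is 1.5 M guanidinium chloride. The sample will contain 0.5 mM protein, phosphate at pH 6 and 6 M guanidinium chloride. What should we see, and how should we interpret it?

A greasy material at high loading can give a deceptively small response. Gel films, for instance, can release less of an insoluble drug when packed with more, probably through internal precipitation. The NMR version requires folded molecules that stick together: their core peaks broaden away, leaving a spectrum that mimics disorder. That is what normally justifies repeating at low concentration with CHAPS, and checking binding separately without detergent.

Your 6 M guanidinium chloride settles the matter, though. So far beyond the midpoint, essentially no folded population remains to be hidden.

Record the sample at 0.5 mM as planned. Expect up to 64 sharp backbone peaks, some overlapping, mostly around 7.8–8.5 ppm. Read that narrow spread in the ordinary way, as unfolded protein, and use it as your denatured reference.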